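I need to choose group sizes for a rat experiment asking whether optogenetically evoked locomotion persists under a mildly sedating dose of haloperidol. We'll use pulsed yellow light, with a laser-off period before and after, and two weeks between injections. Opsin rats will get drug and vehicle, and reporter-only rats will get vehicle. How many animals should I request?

Most people would worry about drug carryover, but two weeks is a generous washout. What bothers me is a control tested only in comfort, when some effects emerge only under stress. Two lactococcal strains can barely self-digest in buffer at 30 °C, yet clearly differ at 37 °C.

Sedation might similarly uncover a response to the light itself, which I'd mistake for persistence. More opsin rats would only make me surer of the error.

Under raclopride, opsin-free mice can speed up during light that they normally ignore. For rats and haloperidol that's only a suspicion, so I'll pilot both groups under both injections with matched light, measuring light-on minus baseline distance per minute. I'll use that variability to size the group × drug × phase interaction, and budget for drugged reporter-only rats, since persistence means reliably exceeding their rise.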